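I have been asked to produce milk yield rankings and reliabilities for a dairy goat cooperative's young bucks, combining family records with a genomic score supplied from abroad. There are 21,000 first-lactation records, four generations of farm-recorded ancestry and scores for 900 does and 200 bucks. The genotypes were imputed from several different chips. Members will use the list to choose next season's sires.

The score can enter the evaluation as a correlated trait, but its influence on each buck depends on the variance components I supply. If I declare it perfectly heritable, the evaluation will accept every imputation mistake as inherited and spread it to relatives. With mixed chips and farm parentage, half the score's variance might fail to follow the pedigree. Its residual has to be estimated before I rank anything.

First I'll exclude records from any goats used in training, keeping the full pedigree and the yields of ungenotyped does. Then I'll fit score = mean + animal + residual. If heritability is clearly under one, I'll look into parentage, swapped samples and imputation, remembering that its standard error could be around 0.1.

Next comes a joint REML fit with yield = fixed effects + animal + residual, using pedigree relationships and an unstructured genetic matrix. Both residual variances stay free. So does their covariance, because scored does also have yields. I'll begin from single-trait variances and small covariances, put at least 5% of the score's variance in its residual, and impose only positive definiteness.

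The genetic covariance divided by the product of the genetic standard deviations gives the score's accuracy. I'll then use both estimated matrices in two-trait BLUP and rank bucks on their breeding values for yield. Reliability is 1 − PEV/var(a) for a non-inbred buck, where PEV is prediction error variance and var(a) is yield's additive variance.

Only if the score's residual converges to zero will I pin it near zero and remove the residual covariance. Otherwise, I'll use that version just to see how far the rankings move. Theory says that absorbed noise lowers the correlation and an omitted positive residual covariance raises it, but the net effect here is unknown.

My covering note will state accuracy, score heritability and their standard errors. Free residuals won't rescue bad records or an equation unsuited to these goats.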